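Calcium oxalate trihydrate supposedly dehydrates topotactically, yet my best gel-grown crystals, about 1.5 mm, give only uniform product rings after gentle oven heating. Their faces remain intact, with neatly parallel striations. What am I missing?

Crystal size is my first suspect. At 1.5 mm, water escapes easily from the surface but may be trapped inside, where it can let the trihydrate recrystallise as randomly oriented monohydrate. The striations may reflect an aligned skin, or just cracks following the parent lattice, while the X-rays mainly sample the interior. Gypsum this size loses its bulk orientation, apparently in this way, but your oxalate needs its own test.

To check, split a heated crystal and diffract a surface chip and a core fragment separately. Arcs from the surface and rings from the core would confirm an aligned skin. Rounded internal cavities would suggest trapped water, though cracking can also scramble the core.

I'd then work through these in order:

- Shorten the escape path by using crystals or flakes 50 to 100 µm thick, rinsed free of gel and blotted dry.
- Remove water faster while heating less. Use flowing dry nitrogen, starting near 40 °C and rising in 10 °C steps until the pattern changes.
- Index each crystal just before heating, because the trihydrate can turn into monohydrate during wet storage.

Ideally, heat on the diffractometer and stop at partial conversion, so that parent spots and product arcs give the orientation relationship in the same frames. Check that your product is the phase for which topotaxy was reported, too. Mass loss on a batch should be 19.8% for monohydrate and 29.7% for anhydrous.

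If small crystals also give rings, crush fresh ones before heating and try electron diffraction at low dose, since alignment may survive only in micrometre-sized grains.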